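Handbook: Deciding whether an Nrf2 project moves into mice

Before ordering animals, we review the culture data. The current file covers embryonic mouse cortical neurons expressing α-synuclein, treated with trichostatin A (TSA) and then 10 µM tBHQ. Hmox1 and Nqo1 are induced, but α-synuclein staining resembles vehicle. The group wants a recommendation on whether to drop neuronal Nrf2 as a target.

1. Postpone the decision. tBHQ can induce Nrf2 targets without lowering α-synuclein. It stresses neurons from about 10 µM, which may cancel the benefit, although that explanation is unproven.
2. Find a gentler activator, because the verdict depends chiefly on this. Treat separate astrocyte and astrocyte-free neuronal cultures for 8 hours with CDDO-TFEA (5, 50, 250 nM) or tBHQ (1, 10, 50 µM).
3. Measure Srxn1 by qPCR in astrocytes, since neurons repress Nrf2. Measure neuronal Jun, and survival at 24–48 hours, to reveal harm.
4. Compare compounds at equal Srxn1 induction, so that weakness cannot pass for safety. Choose an effective dose without Jun induction or death, probably 250 nM CDDO-TFEA.
5. Retest with 1 µM TSA for 8 hours, then that activator for 24 hours, confirming Nrf2, Hmox1 and Nqo1 induction. Include single drugs and Nrf2-knockout neurons, where α-synuclein should not fall.
6. Base the recommendation on this repeat. A knockout-sensitive reduction supports keeping the target, though efficacy in animals needs its own validation.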